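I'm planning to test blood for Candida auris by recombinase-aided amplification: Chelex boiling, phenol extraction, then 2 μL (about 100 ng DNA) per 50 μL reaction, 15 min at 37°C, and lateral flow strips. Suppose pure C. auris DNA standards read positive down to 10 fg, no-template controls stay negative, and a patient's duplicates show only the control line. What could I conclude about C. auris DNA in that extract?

The control lines show that the strips ran, the standards show that the reagents amplify, and the clean blanks argue against contamination. Ten femtograms is roughly one C. auris genome, so the assay is very sensitive with clean template.

The patient's 100 ng will be almost entirely human DNA, which raises the question of whether it could tie up enough recombinase, primer or polymerase to hide the target. Background DNA can suppress these reactions, but mainly as the load approaches the microgram range. Yours is only 2 ng/μL in the reaction, with recombinase present in microgram amounts and primers in vast excess over any likely mispriming sites. It might weaken a signal at the very edge of detection, but it is unlikely to erase one comfortably above that in both duplicates.

The 10 fg figure belongs to pure standards, and the strip's control line does not report amplification. To quote that exact limit for a phenol-extracted blood sample, you would need a 10 fg spike to read positive in the extract. The result also applies only to the portions tested, since 100 ng represents the DNA of just a few microliters of whole blood.

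You can report that C. auris DNA was not detected in duplicate 2 μL aliquots. In a cleanly prepared extract, that means it is absent or below the assay's detection limit.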